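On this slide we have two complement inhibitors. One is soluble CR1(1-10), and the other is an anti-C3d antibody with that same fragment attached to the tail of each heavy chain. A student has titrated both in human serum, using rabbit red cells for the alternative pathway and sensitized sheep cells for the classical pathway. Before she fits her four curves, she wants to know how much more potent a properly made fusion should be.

Her curves arise from inhibitors acting on convertases at the cell surface. Alternative-pathway convertases sit on clustered C3b, so when one CR1 unit binds, its partner can probably grab a neighbor. Classical convertases, built on C4b, seem to offer less of that advantage. Simply counting two units therefore misleads her. She should divide the monomer's molar IC50 by the fusion's, separately for each pathway, and expect about 6 to 12 for the alternative pathway and about 2 for the classical. Twofold in both would be a reason to suspect damaged protein.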